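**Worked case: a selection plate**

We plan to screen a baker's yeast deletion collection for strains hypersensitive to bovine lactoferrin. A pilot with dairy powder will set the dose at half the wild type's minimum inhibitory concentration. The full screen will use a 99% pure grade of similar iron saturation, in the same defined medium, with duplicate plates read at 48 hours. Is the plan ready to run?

The dose is calibrated on one manufacturer's material and applied with another's. Specifications fix only a few properties, so activity can jump at such a handover while every stated figure stays level. Cereal analysts meet this when two amylase lots with the same declared activity leave very different amounts of wholemeal starch undigested.

Here the declared figures are purity and iron saturation, and the handover falls between pilot and screen. If the pure grade is largely intact and the powder rich in fragments, the screen will probably be badly underdosed. Sensitive mutants would grow, and their genes would be dismissed.

The plan is not ready, because equal room for iron does not mean equal antifungal strength. The evidence covers few products, but intact lactoferrin can be about 16-fold weaker even after iron stripping, probably because certain fragments outperform their parent. Pilot and screen with one reserved lot, chosen after SDS-PAGE at 2 and 100 μg per lane. Before interpreting hits as iron starvation, test untreated, depleted and loaded portions of both products together, at remeasured protein concentrations. Include both sources, since the powder alone can mislead by staying active after dialysis and losing activity with iron.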